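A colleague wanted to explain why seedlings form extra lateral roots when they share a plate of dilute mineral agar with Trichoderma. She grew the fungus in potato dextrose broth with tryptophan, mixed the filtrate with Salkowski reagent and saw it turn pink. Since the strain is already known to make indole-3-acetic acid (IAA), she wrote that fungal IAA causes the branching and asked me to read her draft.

Repeat the measurement in a liquid version of the plate medium, with the broth alongside. A known producer can branch roots on dilute medium yet release no detectable IAA into it, even with plentiful tryptophan.

Grow mycelium for 48 hours in each medium, then for 48 more in fresh medium with or without 10 mM tryptophan. Include uninoculated flasks. Extract the filtrates at pH 3 with ethyl acetate in darkness, concentrate them, and run silica thin-layer plates beside authentic IAA. Stain with van Urk and Salkowski reagents (1:3) at 90°C for seven minutes.

The pink tube settles little, because other indoles react, and position alone misleads because metabolites co-migrate. Require a spot that also matches the standard's colour and strengthens with tryptophan. Then check whether each extract activates the auxin reporter DR5::GUS in Arabidopsis over 24 hours, against solvent and IAA controls.

If only the broth passes, the draft should call production on the plates unsupported. Trace or root-induced IAA would remain possible.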